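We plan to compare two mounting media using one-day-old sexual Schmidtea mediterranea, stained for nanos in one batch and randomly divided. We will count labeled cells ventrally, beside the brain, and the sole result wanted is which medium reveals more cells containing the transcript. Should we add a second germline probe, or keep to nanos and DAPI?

Staining variation is the usual worry, but randomly splitting one batch keeps it from systematically favoring either medium.

Your plan does resemble those in which one marker defines a cell type. These fail when other cells express the marker and are given the wrong identity. In your region, about 60% of nanos-positive cells lack piwi-1 and are probably somatic. A female germ cell census would run roughly 2.5-fold high unless it required both transcripts.

That error needs a step from "contains this RNA" to "is a germ cell", and you never take it. The other cells really express nanos, so detecting them is a legitimate success for a mounting medium. Keep to nanos and DAPI, image both groups with the same settings, and compare nanos-positive cells per animal.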